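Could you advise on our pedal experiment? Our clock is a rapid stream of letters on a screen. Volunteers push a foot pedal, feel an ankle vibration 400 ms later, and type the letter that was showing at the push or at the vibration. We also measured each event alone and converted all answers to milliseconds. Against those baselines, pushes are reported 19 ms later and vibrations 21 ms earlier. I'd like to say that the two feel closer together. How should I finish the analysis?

Claiming compression now could mistake a few mixed-up letters for altered perception. Typing the other event's letter on 5% of trials moves each mean inward by about 0.05 × 400 = 20 ms, just as with a dial.

Measure all answers from the push, keeping those near the opposite event. Use each volunteer's baseline means and variances to fix normal densities fP and fV, adding 400 ms to the vibration mean. Then compare three accounts of that volunteer's trials by maximum likelihood.

- The null uses those densities unchanged.
- False reporting gives push answers the density (1 − p)fP + p·fV, mirrored for vibrations with the same p.
- Causal inference pulls the signals together, the noisier moving further, according to the inferred probability that they are linked. Fit its causal prior by simulation, both integrating with that probability and weighting by it.

Treat AIC gaps under about 2.5 as ties. Report p, each model's wins, and shifts with and without volunteers favoring false reports, committing to that exclusion first. Because letters make timing coarse, check model recovery on simulated answers rounded to your letter duration.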